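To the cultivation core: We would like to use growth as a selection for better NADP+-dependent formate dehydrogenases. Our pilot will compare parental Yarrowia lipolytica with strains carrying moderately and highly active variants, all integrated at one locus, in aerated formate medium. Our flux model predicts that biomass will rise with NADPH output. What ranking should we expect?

Reply: You are using fitness as a proxy for activity. That works only while activity carries no comparable penalty, and flux models leave out cellular damage.

Here formate impedes respiration, producing reactive oxygen species (ROS), and added NADPH supply may raise them further. All three strains could tie, and your selection would then pass over good enzymes. We can't promise a ranking, since labs disagree on whether extra NADPH raises or lowers ROS.

An active variant can look useless because its oxidative cost offsets its contribution, so please let us check that in the pilot. Send three independent clones per strain. We will grow each with 10 mg/L butylated hydroxytoluene or solvent alone, and measure biomass and ROS. If the variants gain proportionally more from the antioxidant than the parent does, and finish ahead of it, run your selection with protection.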